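Dose Arabidopsis buds repeatedly with potassium iodide, and the mature petals stain more brightly for superoxide. You added the iodide to remove hydrogen peroxide, yet a second oxidant has risen, by an unknown mechanism. Either could explain altered cell shapes.

Or add BES to oxygenated lake water to inhibit methanogenic microbes. Methane production can increase, possibly through photosynthetic bacteria, making subtraction undercount the methanogens. These cases share a difficulty: a reagent added to suppress one thing can also raise another that affects your result.

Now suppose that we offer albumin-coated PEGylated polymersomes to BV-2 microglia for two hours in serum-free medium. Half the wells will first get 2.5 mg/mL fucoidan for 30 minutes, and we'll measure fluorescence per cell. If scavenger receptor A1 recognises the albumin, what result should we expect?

You want to say a fall, but that assumes our inhibitor does just one thing. Like iodide and BES, fucoidan can push something up. In serum-free RAW 264.7 macrophages, this saturating dose increases uptake of bare polymersomes across surface types, and we don't know why. If microglia respond likewise, which needs checking, coated uptake might fall only slightly or stay flat, and we could wrongly reject the receptor.

So make your prediction relative to bare particles. Run both kinds on washed cells, with and without fucoidan. Subtract cell-only background and take the treated-to-vehicle ratio of medians in each replicate. The bare ratio will tell you whether microglia show enhancement. Recognition should put the coated ratio below it, so test that gap as an interaction on log fluorescence.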